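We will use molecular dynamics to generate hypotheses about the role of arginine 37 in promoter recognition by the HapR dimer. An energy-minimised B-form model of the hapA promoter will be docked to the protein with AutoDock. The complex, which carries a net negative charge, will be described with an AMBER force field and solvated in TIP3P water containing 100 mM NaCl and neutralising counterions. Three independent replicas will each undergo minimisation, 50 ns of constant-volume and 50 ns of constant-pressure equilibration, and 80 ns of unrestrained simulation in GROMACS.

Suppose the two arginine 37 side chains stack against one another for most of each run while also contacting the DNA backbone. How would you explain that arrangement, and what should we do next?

Let's ask what could hold two positive side chains together. Guanidinium groups are flat, with delocalised charge and weakly hydrated faces, so they can stack at roughly 3.5 to 4 Å while their edges donate hydrogen bonds. Nearby DNA phosphates offset the repulsion and accept those bonds, making this a chemically reasonable arrangement.

Could our added ions be supplying the glue? The complex is negative, so the neutralising ions are sodium, which will not bridge two cations. Chloride from the salt could, but it would have to sit beside the pair for much of each run. It is depleted near DNA and exchanges quickly, while the phosphates are already in place. We can check its occupancy, but it is an unlikely explanation.

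Our starting pose deserves more attention. The trajectories report what the force field favours near the docked structure, and arginine-phosphate contacts can be overly stable and slow to rearrange. Three 80 ns runs from one pose could retain a contact that docking introduced. Without a real preference for stacking, we would expect separated side chains to stay apart or meet only briefly. Repeated formation from unstacked starts would therefore be more persuasive than persistence alone.

Our best explanation is a phosphate-stabilised arginine stack across the dimer interface, which may position the two DNA-binding domains and grip the backbone. That suggests a role in affinity or recognition of DNA shape, without demonstrating base-specific recognition. Next we should measure stacking geometry and phosphate contacts, repeat from alternative poses and unstacked rotamers, and simulate the DNA-free dimer to see whether stacking depends on DNA. Then we should compare R37A and R37K with wild type for hapA promoter binding and reporter activity, checking folding and dimerisation. Rescue by lysine would suggest that charge suffices, whereas failure would support a need for guanidinium geometry, whether through stacking or hydrogen bonding.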